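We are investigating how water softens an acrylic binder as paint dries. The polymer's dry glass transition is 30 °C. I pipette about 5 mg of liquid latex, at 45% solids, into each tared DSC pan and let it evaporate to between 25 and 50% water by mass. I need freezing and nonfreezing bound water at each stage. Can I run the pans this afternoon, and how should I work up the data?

Seal each pan hermetically as soon as it reaches its target mass, because that fixes the water content you want to study. You can then scan this afternoon.

Prompt scanning causes trouble when water has just been added to an already dried film. Penetration is probably too slow, so bound water reads low, and such films need about a week of immersion first. Your samples start as liquid latex, whose particles have been surrounded by water all along. Soaking would only erase the drying stage you have prepared.

1. Calculate dry mass as the initial latex mass multiplied by 0.45, correcting for any appreciable nonpolymer solids when you normalize to polymer.
2. Weigh the sealed pan. Total water is the mass of its contents minus the dry mass.
3. Run at 5 °C/min between −60 and 60 °C. Heat, cool and heat to homogenize the sample, and use the cooling scan that follows. On heating, the two freezable populations merge into a single melting peak.
4. Measure the area of the sharp free-water exotherm around −20 °C and of the bound-water signal at roughly −40 to −50 °C. Hydrophilic comonomers may split the colder signal, in which case count both parts.
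5. Turn each heat into a water mass by dividing by the crystallization enthalpy. Say which value you used, because supercooled water releases about 290 J/g at −20 °C and the customary 334 J/g makes total bound water larger.
6. Take free water away from total water to obtain total bound water. Take freezing bound water away from that to obtain nonfreezing water.
7. Divide each amount by dry polymer mass and plot it against water content at sealing.

Present these results as describing a drying latex, since water entering a finished coating is distributed differently. If the bound-water peak moves colder as drying proceeds, that suggests smaller domains, but it supports only a relative comparison of sizes.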